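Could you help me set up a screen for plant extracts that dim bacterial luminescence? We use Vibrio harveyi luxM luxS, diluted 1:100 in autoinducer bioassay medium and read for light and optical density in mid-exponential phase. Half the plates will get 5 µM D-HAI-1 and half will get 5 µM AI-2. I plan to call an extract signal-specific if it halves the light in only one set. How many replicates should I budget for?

Light in these cells reflects all the receptors together, because any receptor lacking its signal keeps phosphorylating their common relay. At your read time there should be little endogenous CAI-1, so expect the HAI-1 plates to be around a thousand times dimmer than the AI-2 plates. If that is near background, extra replicates will hardly help, and general inhibitors will look AI-2-specific.

Establish a usable window first. Cross both signals at 0, 0.1, 0.25, 1, 5 and 25 µM, and calculate R as blank-corrected light over optical density. Look for mixtures where R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle). At 0.1–0.25 µM AI-2, 0.1 µM HAI-1 may roughly double the light.

Use that boost as your HAI-1 readout, testing each extract against both the mixture and matched AI-2 alone. Base your replicate count on the pilot's scatter and the loss of boost you need to detect.

Findings are mixed across labs, so verify the window in your strain. Overnight incubation may brighten HAI-1 wells, but hits could then be acting on CAI-1 signalling.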